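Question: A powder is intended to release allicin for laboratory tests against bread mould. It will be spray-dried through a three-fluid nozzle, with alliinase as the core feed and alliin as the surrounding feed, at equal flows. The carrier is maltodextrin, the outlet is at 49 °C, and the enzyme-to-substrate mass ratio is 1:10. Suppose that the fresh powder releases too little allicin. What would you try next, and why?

Model answer: Cooling the dryer is unlikely to help, as alliinase in maltodextrin already survives such mild conditions.

The process, however, gives a fast reaction a moment in which to start. Droplets harden from the outside, and small solutes move through them much faster than proteins do. An enzyme in the middle thus remains both wet and within its substrate's reach.

In this powder, alliin probably migrates to the alliinase and becomes short-lived allicin during manufacture. Upwards of a fifth of the attainable yield is forfeited before the mould is ever treated.

I would first add fresh alliinase to dissolved powder. If the substrate has already gone, the yield should not recover. I would then exchange the feeds, putting alliin in the core and alliinase around it, because premature conversion is a greater threat than enzyme damage. With the other settings unchanged, the new powder should match separately dried, blended ingredients after an hour in water.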